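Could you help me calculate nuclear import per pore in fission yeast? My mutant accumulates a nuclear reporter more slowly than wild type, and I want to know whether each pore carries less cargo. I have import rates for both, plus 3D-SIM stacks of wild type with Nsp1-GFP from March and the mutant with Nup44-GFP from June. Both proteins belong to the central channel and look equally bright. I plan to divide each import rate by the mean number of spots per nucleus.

Your denominators need another experiment first. Different tagged nucleoporins give reproducibly different counts, even equally bright partners, so a marker offset would appear as altered transport per pore. The evidence is narrow and the cause unknown, so you cannot predict the offset.

1. Image wild-type Nup44-GFP beside the mutant in independent replicates. Include the Nsp1-GFP strain to measure the offset, and measure import in the Nup44-GFP pair.
2. Count stage-matched nuclei with fixed detection settings. Divide by convex hull area to obtain density.
3. Simulate nuclei with your blur and noise, then divide counts by the fraction recovered. Expect merging to hide roughly 10–30% at 4–7 pores per square micrometer. This correction leaves marker offsets intact.
4. Within each experiment, calculate relative import per pore as (mutant import / control import) / (mutant count / control count), expressing import as cargo per nucleus per second. Report these ratios across replicates.

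If mutant spot density falls while raw, background-subtracted Nup44-GFP fluorescence per area holds steady, suspect clustering, which would inflate your estimate of import per pore.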